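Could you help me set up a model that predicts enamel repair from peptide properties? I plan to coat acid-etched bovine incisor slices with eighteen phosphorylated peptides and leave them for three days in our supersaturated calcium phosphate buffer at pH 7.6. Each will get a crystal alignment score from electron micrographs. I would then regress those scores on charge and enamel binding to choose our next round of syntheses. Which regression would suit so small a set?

Change how you get the scores before choosing a regression. Two related peptide coatings that guide ordered repair in artificial saliva leave disordered mineral after three days in remineralization buffer, just as bare enamel does. If yours behave similarly, good peptides will get bad scores, and no model can recover the difference.

1. Coat the etched slices with 25 µM preassembled peptide for 12 hours. Add uncoated and unmodified-peptide controls, etched-only and sound enamel, and a proven coating if you have one.
2. Keep the treatment groups and their controls in commercial artificial saliva at 37 °C for six days, with fresh saliva daily.
3. Score alignment in cross-section and measure hardness by nanoindentation. Use several slices per peptide, since hardness scatters widely.
4. Calculate the fraction recovered as (treated − etched) / (sound − etched). Effective coatings should regain most of the loss, and controls almost none.

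Whether the buffer would mislead you for these eighteen is unsettled, though running a few in both media for six days would check those few. Fit a simple two-predictor regression to the saliva results, and choose your syntheses from that.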